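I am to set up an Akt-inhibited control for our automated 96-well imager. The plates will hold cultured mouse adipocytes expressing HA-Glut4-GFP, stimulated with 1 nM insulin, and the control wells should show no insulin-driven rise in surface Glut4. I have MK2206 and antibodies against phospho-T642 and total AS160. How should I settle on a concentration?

If I simply took the concentration that clears the phospho-T642 blot, I could overdose every control well. In these cells at 1 nM insulin, MK2206 can stop Glut4 translocation with some phosphorylation still present, and changing microscopes doesn't alter that. Labs differ in what they find, so I need both curves from our cells.

I'll starve for 2 hours, give vehicle or 0.01, 0.03, 0.1, 0.3, 1 or 3 µM drug for 60 minutes, then allow 30 minutes with or without insulin. After fixing, I'll stain HA without permeabilizing and collect background-corrected HA/GFP from at least 50 cells per condition. Matching dishes will supply phospho-T642 over total AS160. For each readout, I'll subtract basal and calculate how much of the insulin response is left.

Calling these wells Akt-specific also requires that resistant Akt2-W80A restore translocation at my dose without changing it in vehicle. I can't assume resistance above 1 µM.

If the curves coincide, blots will do for later checks. Otherwise, I'll use the lowest concentration that brings HA/GFP to basal, band or no band.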